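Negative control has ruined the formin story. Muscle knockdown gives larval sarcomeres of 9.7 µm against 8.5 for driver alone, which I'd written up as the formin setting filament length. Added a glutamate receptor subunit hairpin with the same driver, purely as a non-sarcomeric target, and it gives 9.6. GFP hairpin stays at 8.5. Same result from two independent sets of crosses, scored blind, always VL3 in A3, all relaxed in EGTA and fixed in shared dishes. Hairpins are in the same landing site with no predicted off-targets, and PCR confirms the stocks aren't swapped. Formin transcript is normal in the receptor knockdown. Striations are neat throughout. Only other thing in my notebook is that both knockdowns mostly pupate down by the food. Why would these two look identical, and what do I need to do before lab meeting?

My best bet is that both knockdowns weaken the muscle, and longer sarcomeres are a shared consequence of poor contraction. Losing the receptor reduces synaptic drive, losing the formin could impair the contractile machinery, and pupating low suggests that both sets of larvae crawl badly. Underactive larval fibres can develop longer sarcomeres, possibly because thin and thick filaments keep growing while the muscle is relaxed. This may not hold everywhere, so test it in your larvae. Alternatively, weak larvae may extend further on the pins, or feed for longer and grow bigger, which also tends to lengthen sarcomeres.

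The formin could still affect filament length, but sarcomere spacing alone can't show that. Before lab meeting, I'd do these in order:

1. Plot sarcomere against fibre length from your existing images, and compare genotypes where they overlap, such as 400–500 µm. A gap that remains argues against size alone. If it vanishes, with the same number of sarcomeres in fibres about 14% longer, suspect stretch or body size, and repeat with size-matched larvae and fixed pin spacing.
2. Film ten to fifteen larvae per genotype crawling on agar for a minute, and score distance and peristaltic waves. Note body length and time to wandering too, to check for overgrowth or delay.
3. Measure thin filaments directly, from Z-disc to Tropomodulin, or by phalloidin if the ends are clear. Stain myosin too, since inactivity can also lengthen the A-band. Longer thin filaments only in the formin knockdown would support your original idea. Longer filaments in both suggest a general response to weakness, while unchanged filaments leave no support for a length regulator.

The decisive follow-up is to reduce activity without touching the muscle, for example by partially silencing motor neurons with OK371-GAL4 and Kir2.1, timed with GAL80ts to get past hatching. If that also gives about 9.6 µm at matched fibre length, inactivity is sufficient, and the formin needs to show an effect beyond that of similarly sluggish controls.

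At the meeting, show all four genotypes, with and without size matching, and say that formin knockdown lengthens sarcomeres, possibly through reduced activity. GFP remains your negative control, and the receptor hairpin has become a useful control for weakness.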